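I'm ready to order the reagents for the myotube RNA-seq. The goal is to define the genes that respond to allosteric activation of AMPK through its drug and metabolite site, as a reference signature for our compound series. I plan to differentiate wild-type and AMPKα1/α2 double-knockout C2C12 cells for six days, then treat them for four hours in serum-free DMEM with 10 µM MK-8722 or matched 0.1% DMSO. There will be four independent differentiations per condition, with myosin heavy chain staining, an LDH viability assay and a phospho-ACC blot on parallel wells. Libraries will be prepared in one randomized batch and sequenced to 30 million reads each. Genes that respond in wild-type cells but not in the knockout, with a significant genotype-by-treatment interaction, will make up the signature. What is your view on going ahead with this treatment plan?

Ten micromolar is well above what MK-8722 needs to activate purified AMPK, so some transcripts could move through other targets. Would the knockout remove all of those? It filters out responses that bypass AMPK, but an unintended target could also lie upstream of it. AMPK senses energy shortage, so even mild inhibition of respiration could raise AMP and activate the kinase indirectly. Those responses would vanish in the knockout and pass your interaction test just as allosteric ones do. With so much free compound in serum-free medium, I consider that a real risk, and normal LDH release would only show that membranes are intact. Your reference could end up rewarding compounds in your series for stressing mitochondria.

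Order the reagents, but lower the dose to the minimum that does the job. Run a series from about 0.1 to 10 µM under your exact treatment conditions, and choose the lowest concentration at which ACC and raptor are strongly phosphorylated. Blot AMPK phospho-Thr172 on the same lysates, treating a climb after the substrates have plateaued as a warning of stress. Check that respiration matches vehicle at the chosen dose, and use that dose for the sequencing.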